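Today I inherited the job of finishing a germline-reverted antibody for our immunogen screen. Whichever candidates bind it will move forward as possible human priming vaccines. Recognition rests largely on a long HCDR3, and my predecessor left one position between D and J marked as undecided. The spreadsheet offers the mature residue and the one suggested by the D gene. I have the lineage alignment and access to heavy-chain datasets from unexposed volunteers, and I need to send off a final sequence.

Whose B cells am I modeling? They belong to future recipients, so recovering this donor's original junction would answer the wrong question. Independent rearrangements may favor an amino acid that is missing from the spreadsheet. I will query the volunteers' long HCDR3s with the reverted D-J segment, holding its spacing fixed and letting the undecided position match anything. Each clonotype gets one vote per person, and I will order the winner even if it binds worse. The rule has little testing behind it, so I will check agreement between volunteers and flag a close vote.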